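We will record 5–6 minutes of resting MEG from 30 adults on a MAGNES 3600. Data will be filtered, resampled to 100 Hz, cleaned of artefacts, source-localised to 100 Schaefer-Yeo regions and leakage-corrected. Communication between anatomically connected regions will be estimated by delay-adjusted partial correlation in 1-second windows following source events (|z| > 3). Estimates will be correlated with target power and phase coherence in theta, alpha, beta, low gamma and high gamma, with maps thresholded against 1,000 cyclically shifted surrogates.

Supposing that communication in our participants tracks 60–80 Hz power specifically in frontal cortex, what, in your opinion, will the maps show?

The step that matters most here is the resampling. Data sampled at 100 Hz can represent frequencies only up to 50 Hz, and your supposed effect lies entirely above that. A standard resampling routine applies a low-pass filter first, so 60–80 Hz activity will be removed before source localisation begins. Without that filter, it would fold down to 20–40 Hz and appear as beta and low gamma. Either way, the whole band is affected, and the surrogates cannot help because they are built from the same resampled data.

Could the effect survive indirectly? If frontal high gamma rises and falls with lower-frequency power, as it might during broadband bursts, some frontal association could remain in the lower bands. That depends on coupling you have not assumed, and it would not identify 60–80 Hz as the source. One might also wonder whether the atlas shapes the regional pattern. Coarse parcels can blur or dilute a focal effect, but 100 regions are ample to distinguish frontal from posterior cortex, so this is minor by comparison.

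As planned, the maps will not show your frontal 60–80 Hz relationship. The high gamma analysis will most likely fail with a filter-design error or return empty bins. If the software produces a map anyway, it will reflect numerical residue or mislabelled lower frequencies, and the same applies to high gamma coherence. Theta, alpha and beta remain measurable, as does low gamma below roughly 40–45 Hz. To test your hypothesis, resample the original recordings to at least 250 Hz, keep the low-pass cutoff comfortably above 80 Hz, and recalculate the delays and windows in samples. Check also for mains interference and muscle activity, which become relevant once that band is retained.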